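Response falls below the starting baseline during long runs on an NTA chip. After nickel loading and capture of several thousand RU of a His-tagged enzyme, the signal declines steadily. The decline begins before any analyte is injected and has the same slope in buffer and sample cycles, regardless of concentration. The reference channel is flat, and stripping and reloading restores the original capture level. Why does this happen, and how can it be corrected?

The enzyme is almost certainly leaching from the surface. A single His tag binds Ni-NTA with modest affinity, and heavy loading leaves few free sites for rebinding. The baseline therefore falls regardless of analyte.

- Capture less, ideally a few hundred RU if the analyte's size allows. A smaller percentage loss per minute confirms overloading.
- Strip with 350 mM EDTA, reload nickel and recapture each cycle, so every injection starts alike.
- Allow five to ten minutes for stabilization, then subtract identically timed buffer cycles to remove residual drift.

If a small analyte requires high density, activate the nickel-loaded surface with EDC/NHS before capture, block with ethanolamine, and confirm that the coupled enzyme still binds. If coupling inactivates it, use biotinylated enzyme on streptavidin.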